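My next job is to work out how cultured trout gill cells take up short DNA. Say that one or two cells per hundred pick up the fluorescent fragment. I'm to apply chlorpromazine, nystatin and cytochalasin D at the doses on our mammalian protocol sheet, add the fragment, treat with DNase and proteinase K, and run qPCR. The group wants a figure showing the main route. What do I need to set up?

The baseline will come from very few cells, while my extract will include them all. Comparable entry into a few percent of the rest would swamp a complete block. In tumor cells with rare uptake, some of these drugs can push the signal up severalfold or more despite stripping. Whether gill cells respond that way isn't established, so I'll book the cytometer and look.

I can't simply copy the protocol sheet, since a drug that lowers the signal in one cell type can raise it in another. I'll titrate several per route against vehicle.

Then I'll put an impermeant dye in with the fragment and compare how much probe sits in dye-positive cells after drug and after vehicle. If it is large beside normal uptake, I'll try gentler doses, substitute drugs or sorting intact cells first. If it is small, I can continue, provided neither labeling nor qPCR has climbed. If either has, I'll strip the dye-negative cells and see under the microscope whether the probe is inside.

On the figure, any route with a big, unexplained increase will be marked as untested.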